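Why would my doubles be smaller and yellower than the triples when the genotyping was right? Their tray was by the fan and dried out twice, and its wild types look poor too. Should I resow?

Yes, resow. Drying out twice in the fan's draught is almost certainly the cause, since the wild types in that tray suffered too. The plants may green up, but their growth won't be comparable with the other tray's.

- Sow doubles, triples and wild types again together, so they're the same age.
- Mix all genotypes randomly within each tray, aiming for 15 to 20 plants per genotype overall.
- Keep trays out of the direct airflow and rotate them twice a week.
- Check pot weight by hand daily, and water from below when they feel light.

Keep the stressed plants if you need seed, but leave their measurements out. If the doubles are still smaller beside healthy wild types next time, that's worth following up as a possible suppression by the third mutation.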